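An enzymologist naturally assumes that a peak which stays put on an anion-exchange column is unreacted starting material. Yet when a short chain gains neutral sugars and charged units alternately, their effects on retention can cancel. Product emerges where substrate does, and a dense gel is needed to tell them apart.

Similarly, a parasitologist takes an antibody-stained band of the right size for a tagged protein. But the editing enzyme Cas9 may carry the same tag and give a band there too, probably a fragment. Each observer has measured one property that two things possess, and credited the expected one.

**Exercise**

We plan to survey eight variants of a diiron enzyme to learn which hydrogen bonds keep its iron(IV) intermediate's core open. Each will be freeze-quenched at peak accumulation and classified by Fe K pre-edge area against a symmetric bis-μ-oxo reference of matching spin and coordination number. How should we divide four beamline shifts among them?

**Solution**

The classification hangs on area, just as the earlier ones hung on retention or band position. The expected species is an open core with terminal Fe=O. Its double is a closed core whose bridges lie much nearer one iron, which also promotes the 3d–4p mixing responsible for intensity. Calculation, so far on a single model, puts such a core at about four times the symmetric area, within the open range. Any variant that closes this way would be scored as open, and an important hydrogen bond dismissed.

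Unlike Cas9, this rival may be the intermediate itself, so no background control removes it. Schedule EXAFS for each variant, even if fewer fit. Compare with models built in the protein, expecting Fe–Fe near 2.8–3.0 Å if closed and 3.2 Å or more if open. Prepare matching Mössbauer samples, since the distorted closed core should have widely separated isomer shifts. Score a variant as open when a long distance and similar irons accompany its intense pre-edge.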